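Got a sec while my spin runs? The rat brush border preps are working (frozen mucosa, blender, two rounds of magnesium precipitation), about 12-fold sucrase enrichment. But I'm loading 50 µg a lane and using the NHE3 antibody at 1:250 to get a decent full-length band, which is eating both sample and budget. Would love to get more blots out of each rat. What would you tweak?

Your enrichment is fine, so my first bet is that you're losing NHE3 to aggregation or proteolysis.

1. If you boil, try 37°C for 20 to 30 minutes instead. Signal stuck near the wells suggests aggregation.
2. Blend the mucosa straight from frozen in ice-cold buffer with inhibitor cocktail and fresh 1 mM PMSF, and keep inhibitors in throughout. If you see smaller fragments, compare a fresh mucosa prep. If they persist, scraping may be exposing NHE3 to digestive proteases. Check against washed villi, shaken loose after 30 minutes in cold PBS with 2 mM EDTA.
3. Incubate just the strip around 85 kDa in 2 to 3 mL overnight at 4°C. With 0.02% azide, the primary usually lasts several uses.
4. Use narrower wells and a more sensitive ECL substrate.

Start with 10, 20 and 40 µg of an existing prep, warmed versus your usual treatment, at 1:1000. If everything stays weak despite good transfer, try another antibody.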